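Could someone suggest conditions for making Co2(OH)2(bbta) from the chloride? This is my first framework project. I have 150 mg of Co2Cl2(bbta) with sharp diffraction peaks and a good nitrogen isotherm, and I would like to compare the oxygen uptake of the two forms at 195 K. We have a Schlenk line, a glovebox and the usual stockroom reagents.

**Best answer:** Most people would reach for aqueous KOH, which is a published route. Unfortunately, it can give you significant Co(OH)2 mixed with your framework. The likely reason is that concentrated hydroxide removes cobalt from the linker, so your Schlenk line will not help. If a tenth of the powder is nonporous, your uptake will read about a tenth low.

Use a large excess of aqueous ammonia. A 1 M solution has only about 4 mM hydroxide, but makes more as the exchange uses it up.

1. Desolvate your chloride framework, and keep its diffraction pattern for comparison.
2. Cover the 150 mg with 150 mL of 1 M aqueous ammonia and leave it for 24 hours at room temperature. No inert atmosphere is specified for this stage.
3. Filter and repeat with new solution until you have done three soaks. Do not skimp on volume or changes, because they are what removes the chloride.
4. Leave the solid in room-temperature water for three days, changing it daily. Keep going if the liquid remains basic.
5. Filter and rinse with methanol. You should have a yellow-orange powder.
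6. Heat it under vacuum at 160 °C for 12 hours, and keep it under nitrogen afterward.

Not every lab sees the same outcome, and these conditions are not known to be the best, so test what you make. Chlorine analysis tells you about exchange, and an appreciable residue calls for a fourth soak. Purity is a separate question. Look for Co(OH)2 near 19°, 32.5° and 38° 2θ with Cu Kα radiation. Because cobalt fluorescence hides weak peaks and amorphous material escapes detection, also compare your analysis with 23.25% C, 1.30% H and 27.11% N.

Good material should have a BET area around 1470 m²/g and one O–H stretch near 3648 cm⁻¹. At 195 K and 1 bar, expect a little over twice the chloride's O2 uptake.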